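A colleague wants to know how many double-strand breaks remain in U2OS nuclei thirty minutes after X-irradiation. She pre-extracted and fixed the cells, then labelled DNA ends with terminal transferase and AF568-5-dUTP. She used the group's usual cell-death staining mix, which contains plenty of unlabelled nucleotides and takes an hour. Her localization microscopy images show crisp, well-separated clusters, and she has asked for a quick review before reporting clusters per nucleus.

Relabel spare coverslips with the dye nucleotide in excess, 50 µM AF568-5-dUTP against 10 µM natural dNTPs, for about 12 hours at 37 °C. Each needs roughly 100 µL of reaction buffer with 4 µL of kit terminal transferase (TdT), kept dark and well humidified. Finish with three PBS washes and a 30-minute block.

Her present numbers are probably low. TdT seems to add natural nucleotides far faster than bulky fluorescent ones, so her mix can build tails containing no dye at all. A dying nucleus has enough ends to glow regardless, but here each dark tail removes a break from the tally. Crisp clusters say nothing about the ends that stayed invisible.

The size of the loss is unknown, and the recipe rests on one laboratory's qualitative optimization. She should start with 10 µM as the dNTP total, vary that and the time on equally irradiated cells, and choose conditions where background-subtracted counts plateau while a no-TdT control stays low. Since other free 3′ ends also label, she should confirm that irradiation increases overlap with Ku after correcting for chance.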